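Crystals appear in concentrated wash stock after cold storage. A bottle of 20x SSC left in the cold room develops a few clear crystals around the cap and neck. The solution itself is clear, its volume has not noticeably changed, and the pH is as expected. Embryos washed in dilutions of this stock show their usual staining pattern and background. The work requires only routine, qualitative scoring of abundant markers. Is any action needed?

No, the stock is fine to keep using. Crystals around the cap and neck are just salt left by droplets drying after pouring. With a clear solution, unchanged volume and normal staining, any concentration change is too small to matter.

Wipe the neck and cap with a clean tissue dampened with distilled water so that the bottle seals properly. You can store 20x SSC tightly closed at room temperature.

If crystals ever form in the liquid itself, warm the bottle to about 37°C and mix until they dissolve before diluting. Replace it if it stays cloudy or shows growth.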